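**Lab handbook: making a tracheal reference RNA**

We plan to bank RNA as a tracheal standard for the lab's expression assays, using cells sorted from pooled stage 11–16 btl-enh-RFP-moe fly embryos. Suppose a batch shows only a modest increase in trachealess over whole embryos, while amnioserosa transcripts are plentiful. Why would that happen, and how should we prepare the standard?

This reporter gives mixed sorts, with about twofold trachealess enrichment and prominent midline and amnioserosa transcripts. That is documented for one protocol using amplified RNA on microarrays. The cause is unsettled: the sorter may take labelled amnioserosa, lateral ectoderm and endoderm, or let unlabelled or autofluorescent cells through.

1. Mark the batch as mixed, because correcting for midline leaves the other tissues in it.
2. Try a label more confined to trachea. It is the first option, though nobody can promise how much it helps.
3. Set a tight gate against reporter-free cells and exclude aggregates, because carryover can outlast a label change.
4. Make small replicate sorts and retain unsorted cells, so enrichment has a baseline.
5. Run qPCR for specific trachea, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm markers. Each needs a clear unsorted signal for its loss to count. This assesses purity without explaining it.
6. Repeat after every change. Bank RNA only when tracheal markers are strongly enriched and all others but midline are almost gone, and pair it with a midline control.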